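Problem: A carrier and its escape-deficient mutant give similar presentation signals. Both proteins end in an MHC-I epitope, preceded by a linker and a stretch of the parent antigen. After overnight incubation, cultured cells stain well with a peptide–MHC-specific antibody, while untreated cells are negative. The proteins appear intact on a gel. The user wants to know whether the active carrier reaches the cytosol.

Likely cause: An epitope with a finished C-terminus can load surface MHC-I while still attached to its carrier. Staining after incubation at 4 °C supports this explanation. The background can swamp real delivery, and further controls will only reveal it.

Remedy: Reclone with 13–16 native residues after the epitope, retaining about 15 before it. Presentation then requires cleavage by the cytosolic proteasome. Avoid tails under seven residues, which can prevent presentation after uptake as well. Because this guidance derives from one epitope on one antibody platform, compare several lengths. Stain cells exposed to about 4 µM fusion for 3 hours at 4 °C or 18 hours at 37 °C, and select the brightest construct that stays negative in the cold.

Confirmation: The mutant should now fall to background, as should receptor-negative cells with the correct HLA. TAP knockout should markedly lower staining. Blocking the proteasome, ERAP1 or ER-to-Golgi traffic should almost eliminate T cell interferon-gamma responses, except to pulsed minimal peptide. Incomplete inhibition suggests that more than one route remains.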